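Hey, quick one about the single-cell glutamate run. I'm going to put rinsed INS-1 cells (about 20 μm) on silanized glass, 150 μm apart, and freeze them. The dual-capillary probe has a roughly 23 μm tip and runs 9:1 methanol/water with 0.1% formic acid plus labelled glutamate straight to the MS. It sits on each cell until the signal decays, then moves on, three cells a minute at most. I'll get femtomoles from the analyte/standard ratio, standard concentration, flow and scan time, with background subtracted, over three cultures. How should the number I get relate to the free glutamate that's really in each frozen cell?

It should be a good estimate of the free glutamate in each frozen cell, within ordinary calibration and integration error. For scale, a 20 μm cell holds roughly 4 pL, so each millimolar of glutamate gives about 4 fmol.

I did wonder whether such brief contact could leave glutamate behind or carry it into the next cell's peak. That would require slow extraction or sticking to the glass and tubing. But freezing and 90% methanol disrupt the membranes, and femtomoles of a small, polar molecule dissolve readily in that acidified solvent, with little retention. You're also waiting for the signal to decay, so extraction and washout are essentially finished before you move. At 150 μm spacing, a 23 μm tip is well clear of the neighbours.

The labelled glutamate is ionized alongside the cell's own, so the ratio corrects for suppression. Multiply the background-subtracted ratio by standard concentration, flow and scan time, sum over the whole peak, and report that as femtomoles per cell.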